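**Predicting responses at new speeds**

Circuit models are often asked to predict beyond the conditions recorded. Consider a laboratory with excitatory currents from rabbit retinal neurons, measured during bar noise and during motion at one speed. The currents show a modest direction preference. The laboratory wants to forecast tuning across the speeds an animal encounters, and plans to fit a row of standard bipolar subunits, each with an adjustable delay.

Such a model can fit well for the wrong reason, because it must attribute all tuning to delay. A wide receptive field meets a moving bar earlier and releases it later than a narrow one, even when their kinetics are identical. Differences in size, orientation or surround can thus produce selectivity approaching that of a kinetic gradient. Crossing time changes with speed while a fixed delay does not, so confusing them can spoil the forecast.

The whole-cell noise map cannot settle the matter, as overlapping subunits are already added together. Measure the subunits directly:

1. Image glutamate release in terminal-sized regions during bar noise at several orientations.
2. Fit every region with its own center width, long axis, surround and time course.
3. Place the fits at their measured positions and sum their responses to motion.
4. At each speed, compute ΣR(θ)cos(θ)/ΣR(θ), where R is the peak and θ is the angle from the preferred direction.

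How often real retinas use spatial mechanisms is unknown. Test the forecast at several speeds excluded from fitting before relying on it.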